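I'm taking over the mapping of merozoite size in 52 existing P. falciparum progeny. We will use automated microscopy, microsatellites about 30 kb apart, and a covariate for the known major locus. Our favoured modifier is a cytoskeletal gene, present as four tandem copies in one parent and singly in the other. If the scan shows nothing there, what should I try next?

My instinct is to add markers, but every marker answers the same question: whose segment is this? With a tandem repeat, knowing the donor doesn't fix the length, because units can come and go while the surrounding sequence is preserved.

Should many carriers have contracted toward one copy, their merozoites would resemble the noncarriers' even with a real dosage effect. A finer map would repeat the null and tempt me to abandon a good candidate.

My next move would therefore be to count the gene by quantitative PCR in all 52, so I'll freeze pellets at imaging. I'll test size against copies within each major-locus allele. If a slope appears, I'll seek otherwise identical subclones with different counts in that background, including a single-copy one in case the effect saturates, and recheck their counts during the comparison.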